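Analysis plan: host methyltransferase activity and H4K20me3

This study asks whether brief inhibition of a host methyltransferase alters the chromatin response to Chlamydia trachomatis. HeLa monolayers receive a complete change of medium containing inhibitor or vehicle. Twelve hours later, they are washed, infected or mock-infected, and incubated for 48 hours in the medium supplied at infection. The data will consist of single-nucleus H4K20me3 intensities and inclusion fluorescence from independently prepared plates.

The natural first analysis is to contrast inhibitor with vehicle, and we will use it. That contrast can sit on a diminished phenotype when medium is renewed during an established infection, since feeding at about 24 hours weakens subsequent hypermethylation. Our dosing exchange precedes infection, so it interrupts none of the late metabolic changes and calls for no extra feeding controls. We will calculate the infected-minus-mock difference for each treatment, compare those differences using plates as replicates, and report bacterial load beside them.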